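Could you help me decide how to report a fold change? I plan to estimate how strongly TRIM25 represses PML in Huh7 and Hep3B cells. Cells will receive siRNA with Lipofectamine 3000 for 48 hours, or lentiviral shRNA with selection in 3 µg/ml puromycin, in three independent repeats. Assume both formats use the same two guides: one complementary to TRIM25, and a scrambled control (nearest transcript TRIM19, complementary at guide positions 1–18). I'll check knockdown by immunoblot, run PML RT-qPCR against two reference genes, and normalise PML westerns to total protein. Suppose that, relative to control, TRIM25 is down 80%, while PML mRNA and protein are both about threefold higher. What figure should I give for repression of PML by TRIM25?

Dividing by a scrambled control works when the control guide leaves the measured gene alone. For most readouts that is safe, because the guide's nearest match is weak or irrelevant. Here, though, its nearest transcript is TRIM19, and TRIM19 is another name for PML.

Is the match good enough to matter? Positions 1–18 cover the seed, the cleavage site opposite positions 10 and 11, and most of the remaining guide. Argonaute tolerates mismatches at the guide's 3′ end well, so you should expect this control to act as a PML siRNA. It would only need to remove about two thirds of PML, an ordinary knockdown, to make unchanged PML in the TRIM25 sample look threefold higher. The TRIM25 guide could have off-target effects of its own, but nothing here points to one of comparable strength.

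Your checks would not reveal this. Cleavage lowers both mRNA and protein, while reference genes and total protein only correct for input. Both cell lines and both delivery formats share the control sequence, so they would reproduce the same artefact. The 80% fall in TRIM25 shows that its guide works, but cannot tell you which sample's PML moved.

I would give no figure for repression from these data. The likeliest reading is that the control lowered PML to roughly a third of normal, and any real TRIM25 contribution cannot be separated from that. Replace it in both formats with a non-targeting guide checked against PML transcripts, and include mock-transfected and empty-vector cells. I expect PML in the old control to fall well below those baselines. Then report the change against the new control, ideally confirmed with a second TRIM25 guide and an RNAi-resistant rescue, as the fold change in PML at 80% TRIM25 depletion.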